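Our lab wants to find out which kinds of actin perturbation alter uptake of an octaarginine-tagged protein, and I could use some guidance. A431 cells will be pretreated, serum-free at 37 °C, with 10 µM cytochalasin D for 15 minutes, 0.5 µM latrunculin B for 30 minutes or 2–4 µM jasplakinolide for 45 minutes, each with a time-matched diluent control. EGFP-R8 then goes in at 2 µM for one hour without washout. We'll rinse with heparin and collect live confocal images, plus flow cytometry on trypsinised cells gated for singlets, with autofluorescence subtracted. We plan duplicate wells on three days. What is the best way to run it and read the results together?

Each drug well differs from its control in cell shape as well as actin dynamics. Rounded or folded cells could retain different amounts of surface EGFP-R8, so that background need not cancel. However, heparin competes off the cationic tag and trypsin removes much of the remainder, making a large residual in flow cytometry unlikely. Shape matters more for imaging, because one optical section samples different fractions of flat and rounded cells. Whole-cell stacks resolve this.

Membrane damage could also admit protein selectively in treated wells. To distort the result, it would have to affect many cells and pass a roughly 30 kDa protein that then survived washing. These short exposures normally cause retraction and blebbing while leaving membranes intact, so leakage is unlikely. A viability dye will exclude the occasional damaged cell.

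EGFP also dims in acidic compartments, so altered trafficking could change brightness per molecule. This warrants caution over small shifts, but is less likely to explain a large one-hour change accompanied by altered numbers of puncta.

The design can therefore run as planned. Stagger pretreatments so that protein exposure and harvest are equally timed, match diluent concentrations, and keep the drugs present throughout. Rinse gently and identically, image promptly at fixed settings, and keep trypsinised cells cold. Subtract autofluorescence using matching protein-free cells, average the duplicate live-singlet medians, and express each drug relative to its own control that day, giving three independent ratios.

Flow cytometry then supplies the size of the change, and imaging supplies its location. Lower signal with fewer internal puncta indicates reduced uptake, while higher signal with more internal fluorescence indicates enhancement. A bright rim suggests surface retention, and diffuse fluorescence in dye-positive cells indicates damage. Each drug should be read separately, since capping filament ends, sequestering monomers and stabilising filaments need not shift uptake in the same direction.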